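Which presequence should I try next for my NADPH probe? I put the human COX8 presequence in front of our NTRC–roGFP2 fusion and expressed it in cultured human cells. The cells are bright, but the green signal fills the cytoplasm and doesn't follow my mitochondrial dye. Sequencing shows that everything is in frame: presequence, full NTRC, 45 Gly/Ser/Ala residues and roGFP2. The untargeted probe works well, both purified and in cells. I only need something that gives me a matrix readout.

The usual move is to try stronger presequences on the same validated sensor, but that carries the likeliest culprit into every new construct. A long flexible linker can prevent organelle targeting while behaving perfectly in vitro and in the cytosol. For your fusion, ordinary COX8 is enough once the linker is cut from 45 residues to 30, and the NADPH response is essentially unchanged. The shorter linker also permits chloroplast targeting with a suitable transit peptide.

So rebuild it as COX8, NTRC with both catalytic domains, a 30-residue Gly/Ser/Ala linker and roGFP2. Transfect your current plasmid in parallel, so that only the linker differs. You can add another presequence or linker composition if you like, but neither is a tested fix.

Compare both with your mitochondrial dye. The diffuse signal you have now is typical of a targeting problem. If a new construct is dark, consider expression and degradation too. Overlap with the dye is encouraging, and protease protection is the test to use if you need proof of matrix localization.

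Once a version localizes, check that it still works. Purify the dimer and add NADPH, bearing in mind that the monomer won't respond. Then perturb NADPH supply in cells, alongside a control with the same linker and serines in place of all four NTRC active-site cysteines. Don't count dithiothreitol or peroxide responses as validation, because the dead control shows them too.

Do use full reduction and oxidation to calibrate the 405/488 nm excitation ratio in the mitochondria. Keep untreated cells on the same timetable, since nutrient-poor buffer can make the signal creep toward oxidation.

This advice rests on qualitative evidence for one sensor and two linkers, with no known mechanism and no separation of length from sequence. Anyone adapting a different probe should compare two or three lengths, as overshortening could keep the domains from meeting.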